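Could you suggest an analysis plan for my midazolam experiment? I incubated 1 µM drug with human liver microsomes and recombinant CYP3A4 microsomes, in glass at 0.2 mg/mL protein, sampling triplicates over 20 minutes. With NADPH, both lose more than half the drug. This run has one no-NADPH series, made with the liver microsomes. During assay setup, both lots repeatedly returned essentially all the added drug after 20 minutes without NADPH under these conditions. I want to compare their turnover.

You can use your single control series for both preparations. Sharing becomes misleading when a hydrophobic drug disappears by non-metabolic routes to different extents in different microsomes. That gap can reach tens of percentage points, even in glass at matched protein. Your setup runs have already shown equal, essentially complete recovery for these lots under these conditions, so the ordinary analysis applies.

1. Confirm that the time-zero samples match the amount added and that this run's control stayed flat.
2. At each time, calculate percent depletion as 100 × (parent in the control − parent with NADPH) / starting parent. Check that the difference clearly exceeds the spread of your triplicates.
3. Plot the natural logarithm of parent remaining against time, and fit the early, straight portion. The negative of the slope is the depletion rate constant.
4. Compare the two constants with their uncertainties, stating the protein concentration and citing the setup recoveries in support of the shared control.

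You need no additional incubations for this comparison.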